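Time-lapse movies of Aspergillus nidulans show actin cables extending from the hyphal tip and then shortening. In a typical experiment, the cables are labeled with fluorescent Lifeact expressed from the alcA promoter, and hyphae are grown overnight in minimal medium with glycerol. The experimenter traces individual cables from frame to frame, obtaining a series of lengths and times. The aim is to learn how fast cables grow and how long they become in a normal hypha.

The telling detail is that Lifeact is being expressed on glycerol. A cable is visible because Lifeact binds it, and binding also stabilizes it, possibly by displacing native proteins. The measured rate, v = ΔL/Δt, therefore depends on probe abundance. Derepressed alcA already supplies enough to reduce v about sixfold and roughly triple cable length, and better tracing cannot undo a change in the cable itself.

It follows that expression must fall below the glycerol level while staying detectable. Threonine alone induces strongly and produces stable meshes. Glucose at 0.1% or more represses so well that little can be seen. A usable window lies between them, at 2% threonine plus 0.01% glucose.

Grow hyphae overnight at 28°C in minimal medium with that mixture, and film them in it every 100–200 ms for 30–60 s. Calculate v for in-focus cables, keeping growth and shrinkage apart.

Because the window is only lightly documented and some stabilization may survive, test neighboring glucose concentrations under fixed culture conditions and take the dimmest trackable one. Cables should span about 2–5 µm, with v near 0.4–0.6 µm/s.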